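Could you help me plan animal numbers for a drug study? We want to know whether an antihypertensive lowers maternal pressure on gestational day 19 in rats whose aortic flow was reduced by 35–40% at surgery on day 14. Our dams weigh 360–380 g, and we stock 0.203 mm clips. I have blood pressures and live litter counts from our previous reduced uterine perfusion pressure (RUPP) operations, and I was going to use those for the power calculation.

Settle the clip before calculating numbers, because your old data probably describe near occlusion. Although conventional RUPP is often labeled a 40% reduction, a 0.23 mm gap initially removes something like 85% of aortic flow. Yours should be at least as severe.

1. Obtain 0.43 mm spacers, plus 0.38 and 0.48 mm. Try 0.43 mm first, treating it as provisional because the supporting calibration is old.
2. In steadily anesthetized pilot dams, measure infrarenal aortic flow below the clip site with a transit-time probe, for ten minutes beforehand and five minutes once clipped.
3. Compute 100 × (1 − after/before) per dam. Nudge the gap wider for values over 40% and narrower for values under 35%.
4. Follow dams with the chosen gap, alongside shams, to day 19. Assess hindlimb use, surviving fetuses and blood pressure.
5. Base your power calculation on those pressures and their variability. The wider clip may leave less hypertension to treat.

If what you really need is conventional RUPP hypertension, retain your clips and historical estimates, and describe the restriction as severe.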